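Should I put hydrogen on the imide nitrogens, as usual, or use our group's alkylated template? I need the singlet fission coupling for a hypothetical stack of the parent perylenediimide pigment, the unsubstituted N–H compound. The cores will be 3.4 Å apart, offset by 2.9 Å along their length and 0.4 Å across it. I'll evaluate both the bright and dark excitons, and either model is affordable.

Overlooking a strongly coupled dark state would be the common mistake, and evaluating both excitons takes care of that.

Those offsets do catch the eye, since they bring the end of one molecule over the face of the other. Leaving out a group in that position can distort an interaction without disturbing excitation energies. For alkylated perylenediimides packed this way, hydrogen caps can put the coupling out by up to twofold, probably because chain contacts vanish, and ethyl is the shortest reasonable substitute.

That error requires a real chain to have been removed, though, and your pigment has none. Hydrogen gives you the actual molecule, while the template could introduce contacts that it never makes. Use hydrogen, and calculate the coupling at your chosen geometry.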